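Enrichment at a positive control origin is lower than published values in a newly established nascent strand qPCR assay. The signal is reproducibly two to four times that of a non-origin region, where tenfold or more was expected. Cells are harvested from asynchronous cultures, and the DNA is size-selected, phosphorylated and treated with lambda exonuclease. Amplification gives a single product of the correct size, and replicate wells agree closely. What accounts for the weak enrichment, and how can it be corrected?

The likeliest cause is broken genomic DNA surviving exonuclease digestion. Nascent strands are so scarce that slight carryover flattens enrichment. In order of likelihood, check the following:

1. Phosphorylation or digestion may be incomplete. Use fresh ATP and enzyme, the recommended alkaline exonuclease buffer, and two or three rounds of kinase treatment and overnight digestion, purifying between rounds.
2. Too much DNA may be broken initially. Harvest healthy, subconfluent cells, lyse immediately, and use wide-bore tips without vortexing.
3. RNA primers may be degraded, exposing nascent strands to digestion. Use RNase-free reagents, avoid alkali, and keep heat denaturation brief and free of magnesium.
4. The size window may be wrong. Verify that it spans about 0.5 to 2 kb, since Okazaki fragments and long strands both add background.
5. The control loci may not suit your cells. Try another origin and non-origin, with origin primers at the mapped peak.

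To distinguish these quickly, compare absolute copies at both loci before and after digestion, spiking a parallel aliquot with dephosphorylated linear plasmid before the kinase step. Surviving plasmid indicates enzyme failure. Plasmid removal with equal loss at both loci suggests primer damage or few nascent strands. Good enrichment should disappear with RNase pretreatment.

If digestion is complete and enrichment remains low, try BrdU pulse labelling and immunoprecipitation of size-selected strands.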